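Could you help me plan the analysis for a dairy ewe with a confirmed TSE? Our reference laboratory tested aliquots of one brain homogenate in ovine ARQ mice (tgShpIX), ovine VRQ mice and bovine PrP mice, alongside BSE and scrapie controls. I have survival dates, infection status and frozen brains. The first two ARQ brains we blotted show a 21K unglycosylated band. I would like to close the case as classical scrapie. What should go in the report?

Keep the case open, because even BSE gives 21K in a minority of tgShpIX mice. You need to compare how well the isolate transmits across your three lines.

1. Blot every positive brain separately, counting 19K, 21K and mixed patterns against each line's own controls.
2. Drop negative mice lost before day 100.
3. Score the mean survival of positives in each line: 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 thereafter.
4. Multiply by the fraction positive to get transmission efficiency. A VRQ value below both others flags the isolate as BSE-like.
5. Examine any 19K in bovine PrP mice. BSE is mostly diglycosylated, whereas scrapie-derived 19K is much less glycosylated.

Exclude BSE only if both the profile and the blots support scrapie. Conflicting findings or poor transmission everywhere are inconclusive, and low titre can distort the ranking. The evidence is thin, comes from goat isolates and does not cover mixtures, so check that your own controls separate as expected before judging a sheep.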